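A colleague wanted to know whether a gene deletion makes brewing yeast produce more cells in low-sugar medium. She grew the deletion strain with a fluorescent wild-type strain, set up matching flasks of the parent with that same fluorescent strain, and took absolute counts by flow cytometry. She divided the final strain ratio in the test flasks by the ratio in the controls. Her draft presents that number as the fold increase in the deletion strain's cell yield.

Compare the fluorescent strain's absolute counts between the two sets of flasks first. Sugar consumed by the mutant is unavailable to its neighbor, so even a control-normalized ratio could largely reflect a shrinking denominator. Next, compare deletion counts directly with parent counts. Give both differences confidence intervals, using flasks as replicates and runs as blocks. Only the deletion-versus-parent comparison measures the mutant's yield change under competition. Unless the fluorescent strain's interval rules out a meaningful shift, the draft's number should be labeled as relative competitive performance and nothing more.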